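An effect can be large early and gone later, because the system keeps clearing, replacing and adjusting things until you measure it.

Manganese injected into mouse cortex travels along nerve fibres and brightens their destinations on MRI. Some destinations light up within hours and dim by the next day, probably as removal outruns delivery. Others keep brightening, so no single scan suits them all.

Anaplasma bacteria form countable compartments inside cultured cells. Those compartments begin discharging before a next-day count, making it too low. Adding a drug that stops discharge preserves them.

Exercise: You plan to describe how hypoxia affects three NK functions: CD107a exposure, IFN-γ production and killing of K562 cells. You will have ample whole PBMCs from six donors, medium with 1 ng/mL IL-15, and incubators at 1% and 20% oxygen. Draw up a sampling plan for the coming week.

Solution: Several outcomes are developing at once, and any of them could fade before it is sampled. The three functions correspond to the brain regions, each with its own course. Division of the normoxic controls probably acts like the discharging compartments, removing the IFN-γ contrast as their output falls. A single final harvest would understate suppression or invert it. No comparable drug fix is established here, and proliferation is itself part of the oxygen response, so adjust the timing.

Which function fades cannot be deduced from the analogies. In these cultures, CD107a and IFN-γ are both suppressed on day 3. By day 7, CD107a is equal and IFN-γ is reversed, while killing remains impaired.

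Therefore label with a division dye, seed unseparated PBMCs, and measure suppression of the two markers on day 3. Measure target death on day 7, repeating the stains to follow the drift. Run each five-hour challenge at the assigned oxygen level, subtract unstimulated values, and report both arms alongside each donor's ratio.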